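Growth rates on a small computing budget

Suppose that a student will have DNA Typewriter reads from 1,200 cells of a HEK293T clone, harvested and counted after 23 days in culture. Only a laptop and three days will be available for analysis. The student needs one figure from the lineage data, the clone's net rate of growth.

The customary shortcut, re-dating a fixed UPGMA topology with SciPhy, more than doubles constant-rate growth estimates in this system. Joint inference of topology and times is preferable but takes weeks, so rescale instead. Build UPGMA from order-aware distances, multiply every branch by 23 divided by the root height, and fit a birth-death-sampling model with those times fixed. Estimate the sampling fraction, because imposing the counted value lowers growth. Expect a net rate r slightly above the joint estimate. Check exp(23r) against the harvest count, and report r without node dates.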